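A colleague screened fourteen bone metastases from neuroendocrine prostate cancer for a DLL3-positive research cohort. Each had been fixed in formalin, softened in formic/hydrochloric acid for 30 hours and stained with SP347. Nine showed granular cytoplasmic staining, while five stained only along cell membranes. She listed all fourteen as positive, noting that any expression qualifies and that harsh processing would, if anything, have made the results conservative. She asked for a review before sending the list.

Take the five membrane-only specimens off the list and report them as "indeterminate, possible decalcification artefact". Release the other nine, whose granular cytoplasmic pattern fits real expression. The results are not necessarily conservative, because prolonged strong acid can create membranous SP347 staining in negative cells as well as fade true staining. That fading also means the five cannot be called negative. Resolve them on undecalcified or validated, gently decalcified tumour, preferably from the same lesions. The evidence is thin and comes from cell lines, so check by processing known negative material identically.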